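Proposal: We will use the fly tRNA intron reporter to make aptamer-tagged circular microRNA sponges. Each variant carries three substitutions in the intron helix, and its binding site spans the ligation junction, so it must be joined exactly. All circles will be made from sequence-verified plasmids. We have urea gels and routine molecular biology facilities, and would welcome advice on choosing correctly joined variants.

Review: Stray cloning errors need not concern us, since the plasmids are verified.

My concern is that the candidates differ in sequence, while the handiest test of their length is migration. Migration also depends on shape and chemistry, and a small closed molecule may keep some structure in denaturant. Here the substitutions end up inside the circle, so screening for a wild-type band position could discard perfectly joined sponges.

A few substitutions can reproducibly slow these circles with the junction unchanged, and one junction sequence can give a doublet. Conformation or modification is the probable explanation, though neither is proven. Please select by sequence. Predict each circle assuming unchanged cuts, reverse transcribe the RNA, amplify with divergent primers, and align the junction reads to that variant's precursor, looking for gained exon bases or lost intron bases. For doublets, sequence each excised band. Keep every variant with the intended junction, however slowly it runs.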